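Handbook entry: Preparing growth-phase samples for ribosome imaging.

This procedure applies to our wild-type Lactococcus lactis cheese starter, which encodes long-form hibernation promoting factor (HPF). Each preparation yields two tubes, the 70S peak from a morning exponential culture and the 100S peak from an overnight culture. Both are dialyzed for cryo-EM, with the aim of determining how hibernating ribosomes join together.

Gradients sort ribosomes hours before freezing. Those carrying an HPF dimer probably recruit partners after collection, so the morning tube may become rich in genuine dimers.

1. Image both tubes after dialysis, because either may supply useful particles.
2. Count dimers (D) and monomers (M), then calculate the paired share, 2D/(2D+M). Evidence covers only one protocol, so measure every preparation.
3. Verify a consistent 30S–30S interface, because crowding also creates neighbors.
4. Prepare negative controls from cells lacking HPF, because calling the morning tube background would discount real dimers.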